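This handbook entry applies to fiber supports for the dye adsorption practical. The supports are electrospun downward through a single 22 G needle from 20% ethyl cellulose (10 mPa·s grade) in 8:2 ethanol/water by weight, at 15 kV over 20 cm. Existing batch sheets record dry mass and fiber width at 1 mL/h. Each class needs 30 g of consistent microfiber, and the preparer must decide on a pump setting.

1. Extend your screen to 100 and 150 mL/h, using a fume hood and grounded collector. Stability returns there, so stopping at the sputtering near 10 mL/h sacrifices most of the output.
2. Leave the pump running when the cone recedes inside the needle, because this accompanies steady jetting.
3. Image the deposit before assuming it landed wet. Expect porous microfibers without beads, more regular than at 1 mL/h.
4. Adopt the fastest rate that reproduces this, since the window is known from only one setup and yours may differ.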